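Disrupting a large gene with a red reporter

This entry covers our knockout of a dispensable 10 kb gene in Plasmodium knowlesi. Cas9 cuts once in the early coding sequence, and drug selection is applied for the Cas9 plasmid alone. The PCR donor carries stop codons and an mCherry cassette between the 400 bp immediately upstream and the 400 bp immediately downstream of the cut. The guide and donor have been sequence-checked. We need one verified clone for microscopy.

Our standard approach uses 400 bp arms, whose weakness is that they perform poorly several kilobases from the cut. Removing this entire gene would therefore call for at least 800 bp. This donor's arms directly flank the break, so follow the standard procedure.

1. Use the existing donor and guide. Roughly three survivors in four should be edited, and longer arms offer little gain in this position.
2. Transfect, select and allow about a fortnight, so that the culture recovers before scoring.
3. Determine the red fraction, p, only then, because unintegrated donor can fluoresce early. Always make this count, as the expected yield has not been established across many loci.
4. Screen at least ln(0.05)/ln(1 − p) clones, which gives a 95% chance of a positive. Three suffice at p = 0.75, but take six to cover losses.
5. Test both junctions and confirm that the uninterrupted allele is gone, because unedited parasites can survive selection.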